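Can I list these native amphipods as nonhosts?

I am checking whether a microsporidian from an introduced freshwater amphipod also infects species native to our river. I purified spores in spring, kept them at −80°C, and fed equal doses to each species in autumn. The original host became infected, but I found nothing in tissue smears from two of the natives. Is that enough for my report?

Not yet. Spores kept at −80°C may stop infecting marginal hosts while still infecting their usual one, so your control cannot validate those negatives. Get both native species ready, purify spores from live infected animals, and feed them that same day without freezing. Include the original host and spore-free controls at the same time. If a native becomes infected only now, call it weakly susceptible. Otherwise, report no infection detected under those conditions. The evidence for this effect is sparse and comes from nematodes, so the repeat is your check in amphipods.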